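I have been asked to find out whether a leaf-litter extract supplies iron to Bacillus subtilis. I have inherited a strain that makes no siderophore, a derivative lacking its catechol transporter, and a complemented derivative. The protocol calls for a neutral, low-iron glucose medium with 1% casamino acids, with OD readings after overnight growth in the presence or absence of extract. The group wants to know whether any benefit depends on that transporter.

My answer rests on the no-extract tubes lacking an iron carrier, and the casamino acids make that doubtful. They can contain catechol-like material that feeds a parent through its transporter while the mutant starves. A useful extract could then appear to do nothing. The evidence comes from staphylococci, so for Bacillus this is only a possibility to test.

Before using any extract, I will grow washed parent and mutant with and without the hydrolysate, splitting each condition into no added iron and 20 µM FeCl₃. A supplement-dependent parent advantage that disappears with iron and with complementation would implicate a carrier. A gap that survives iron would suggest another defect.

I would rather omit the hydrolysate anyway. If iron-replete yield is too low, I will add just enough purified amino acids, cover any auxotrophies, and recheck. I need both strains to struggle unaided, both to grow with iron, and only the parent to respond to a known catechol. Then I can subtract each strain's blank-corrected baseline from its blank-corrected extract reading and see whether deletion reduces the gain and complementation restores it.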